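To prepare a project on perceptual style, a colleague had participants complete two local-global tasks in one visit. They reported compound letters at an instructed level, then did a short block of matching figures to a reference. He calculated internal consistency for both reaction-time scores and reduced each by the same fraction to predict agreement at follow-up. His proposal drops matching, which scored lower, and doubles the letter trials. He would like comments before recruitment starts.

Local-global tasks differ greatly in how much of their bias survives from one day to another. Instructed letter bias can be highly consistent within a visit yet retest at only 0.3-0.4, probably because temporary states affect the whole visit. Undirected matching can retest near 0.7, even when timed. Applying one discount to both may therefore select the worse trait measure, and doubling the letter trials cannot remove day-to-day change.

The case against matching is also weak. Splitting a short block leaves a handful of responses per median, and the resulting coefficient is too uncertain to bound retest, corrected or not.

I would revise the proposal as follows.

1. Start from design. Plan on retest of 0.3-0.4 for letters and, provisionally, 0.6-0.7 for matching, making matching the preferred measure.
2. Intermix about 32 free-choice trials with 32 that have one correct match. Average the choices, coding global as +1 and local as −1. For single-match trials, subtract median correct global time from median correct local time. Skip accuracy differences and free-choice times, which repeat poorly at this length.
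3. Inspect letter accuracy for every combination of level and congruence. Anything under 0.6 may mean someone answered the wrong level.
4. Collect two sessions and bootstrap participants for split-half and retest intervals. Convert each split-half h to R = 2h/(1+h), then calculate stability = retest/√(R₁ × R₂). Strong halves with weak retest point to state effects. Retest at or above a weak split-half calls for more trials before abandoning the score.
5. Correlate the measures within a session. Expect timed matching to track preference fairly closely and letter bias hardly at all, so neither task can substitute for the other.

The instability of directed scores is well supported. The timed matching forecast rests on little evidence, limited to young adults tested online with brief references and intermixed choices, so his own second session should decide.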